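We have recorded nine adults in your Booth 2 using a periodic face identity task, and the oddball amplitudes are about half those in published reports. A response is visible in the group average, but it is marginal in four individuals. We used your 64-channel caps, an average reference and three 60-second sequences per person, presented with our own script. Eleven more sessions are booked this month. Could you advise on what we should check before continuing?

My first suspicion is a difference in how amplitude is calculated, followed by stimulus presentation. Three sequences may explain the marginal individuals, but would not normally halve the amplitude. I would check in this order:

1. Match the published analysis. Papers usually sum baseline-corrected harmonics (1.2 to 7.2 Hz, excluding 6 Hz, for a 6 Hz stream) over sites such as P8, PO8 and P10. Crop to whole oddball cycles and align sequences before averaging. Pass a simulated 1 µV sine wave through your pipeline, since FFT scaling or a Hann window can each halve it.
2. Compare your base response with the published one. If it is also halved, suspect scaling, timing, contrast or face size. If it is normal, look at harmonics and the faces.
3. Measure face size from the chair, even if the base peak is clear. Aim for about 7 to 8 degrees tall, where the identity response levels off. Smaller faces weaken it, possibly because fine detail is harder to see at a glance. Use fixation just below the nasion and a colour-change task. Very similar identities also reduce the response.
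4. Record one sequence with a photodiode. If timing drifts, present by frame count and preload the images.

Before the next booking, reanalyse the nine datasets and test one colleague, ideally with the published images too. If everything checks out, continue with six sequences each. An analysis fix preserves your existing data, whereas a display change means treating those nine as a separate batch.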